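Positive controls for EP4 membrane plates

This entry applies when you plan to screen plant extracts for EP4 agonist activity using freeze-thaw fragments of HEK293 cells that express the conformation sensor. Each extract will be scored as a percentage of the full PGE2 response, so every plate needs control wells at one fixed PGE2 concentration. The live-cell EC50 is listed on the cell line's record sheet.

1. Test fragments alongside live cells, matching buffer, albumin and reader. Fragmentation can cut PGE2 potency 10- to 30-fold, although laboratories' results vary.
2. Add ten times the live-cell EC50, then a saturating dose. Confirm that more adds nothing, because this defines the maximum.
3. Divide the first response by the second. Live cells should reach about 90%, which validates the test.
4. If fragments match that, keep the dose. If they respond but fall short, it would inflate every score, so fit a full fragment curve and dose controls on its plateau.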